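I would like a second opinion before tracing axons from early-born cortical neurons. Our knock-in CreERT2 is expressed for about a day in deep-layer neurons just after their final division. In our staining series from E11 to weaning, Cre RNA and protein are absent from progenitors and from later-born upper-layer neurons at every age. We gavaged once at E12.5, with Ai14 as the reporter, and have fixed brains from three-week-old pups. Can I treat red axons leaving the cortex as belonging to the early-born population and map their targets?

Go ahead with the single dose and map the axons as you planned.

The time to distrust an early pulse is when early and late cells use the same driver in succession. Tamoxifen remains active for at least a day, so later cells with stronger expression can recombine more completely than the intended ones. Your staining shows that neither the upper-layer neurons nor their progenitors express Cre. Lingering drug has nothing to activate in them, and they cannot inherit a recombined reporter from a parent cell. The driver already gives you the selectivity you need.

The usual tracing workflow will do.

1. Process brains of the same genotype from mothers given vehicle alone. Ai14 is a sensitive reporter, and you need to know its background with your line.

2. Cut serial sections and counterstain with a deep-layer marker such as CTIP2 or TBR1. This identifies which kinds of early neuron you have labelled.

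3. Estimate coverage by dividing red, marker-positive neurons by all marker-positive neurons in matched cortical areas.

4. Survey the rest of the brain for red cell bodies. Any labelled population outside the cortex could contribute axons to your target regions, so follow tracts back to their source where there is doubt.

5. Image the targets with fixed settings, register the sections to an atlas, and measure red axon area divided by region area. Take account of the number of labelled cortical neurons when comparing brains.

6. Summarise the results per animal and include several litters, since littermates shared one dose.

You can report the result as the projections of early-born neurons that expressed your driver after induction at E12.5. One pulse samples only part of that population, so a faint or empty target does not exclude input from deep-layer neurons that remained unlabelled.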